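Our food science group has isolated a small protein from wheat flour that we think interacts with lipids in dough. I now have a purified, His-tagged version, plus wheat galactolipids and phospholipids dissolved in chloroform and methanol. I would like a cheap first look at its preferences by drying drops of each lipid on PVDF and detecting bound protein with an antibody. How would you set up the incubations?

Make your first incubation do both the blocking and the binding. Prepare fresh 3% BSA in PBS containing 0.1% Tween 20, stir in the wheat protein at 1–5 µg/mL, and immerse the dried membrane directly. Rock for 1.5 hours at room temperature before washing and adding antibodies. A separate blocking step beforehand can hide real interactions, perhaps because albumin reaches the small head groups first and shields them. The benefit is not established for your lipids, so compare with a pre-blocked strip, keeping the protein incubation and exposure identical.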